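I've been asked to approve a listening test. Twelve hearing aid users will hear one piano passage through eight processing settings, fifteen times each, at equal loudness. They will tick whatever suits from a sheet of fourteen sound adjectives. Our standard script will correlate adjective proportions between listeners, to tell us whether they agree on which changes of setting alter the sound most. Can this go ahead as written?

What makes me hesitate is that the script treats a label as a common unit, while each person is free to use it in their own way. Two people can then respond to precisely the same contrast without touching the same box.

I can imagine one listener going from "warm" to "tinny" where another goes from "full" to "sharp". The script would find little in common, and we might decide that the settings have no predictable effect. Could I subtract each adjective's baseline? No, the two shifts would still involve different adjectives. I don't know that our listeners will diverge like this, so I need a comparison that would reveal it.

I'll have the script calculate distances between settings inside each listener's data, and correlate those across listeners. Each table of proportions gets its own principal component analysis, centred and unscaled, keeping 95% of the variance. The scores give 28 unique Euclidean distances, with the diagonal excluded. Shuffling setting labels will give me a chance level. If wording is masking agreement, the distances should correlate well above both chance and the adjectives. I'll approve the test once the mean distance correlation is its primary result.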